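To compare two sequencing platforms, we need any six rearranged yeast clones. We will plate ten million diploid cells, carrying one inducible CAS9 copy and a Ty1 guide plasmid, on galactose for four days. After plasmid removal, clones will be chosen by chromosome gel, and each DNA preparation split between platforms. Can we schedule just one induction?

Continued cutting might make the paired samples differ, but both come from one DNA preparation. More interesting is the long growth under a harmful treatment, which favours cells that avoid the harm. Edited mammalian cells can similarly dwindle in culture, probably outgrown by neighbours that received less toxic delivery reagent.

Here most survivors will have lost CAS9, probably through the cutting itself, and will carry about three alterations each, much as after a short pulse. That would mislead anyone calculating events per day.

You, however, ask only whether two platforms agree on identical DNA, and when its rearrangements stopped accumulating cannot affect that. Even 0.1% survival leaves some ten thousand colonies. Schedule the single induction and choose your six as proposed.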